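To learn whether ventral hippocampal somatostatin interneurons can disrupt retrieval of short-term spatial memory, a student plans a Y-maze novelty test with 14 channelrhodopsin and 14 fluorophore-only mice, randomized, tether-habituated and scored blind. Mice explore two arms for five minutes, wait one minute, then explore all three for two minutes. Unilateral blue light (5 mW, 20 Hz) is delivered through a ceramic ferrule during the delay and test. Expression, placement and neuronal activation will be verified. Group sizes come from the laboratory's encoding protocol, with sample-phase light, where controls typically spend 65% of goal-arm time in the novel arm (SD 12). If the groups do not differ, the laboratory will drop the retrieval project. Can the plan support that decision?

If activating these interneurons abolishes retrieval, I expect controls near 65% and channelrhodopsin mice near 50%. With an SD of 12 and 14 per group, the standard error of the difference is about 4.5 points, giving nearly 90% power. A halved preference would usually be missed, but this is a reasonable screen for a large effect.

How else could the groups come out alike? Failed expression, placement or activation will be caught, and randomization, habituation and blinding cover the usual biases. Light starts after sampling, so initial encoding is spared. Stimulating through the delay mixes maintenance with retrieval, but that mainly complicates a positive result.

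My calculation does assume that controls still reach 65%, and that figure comes from mice tested with the light off. These mice will choose arms while it flashes. Ceramic ferrules and sleeves can glow visibly, and no shielding is mentioned. A new flicker on the head could compete with the novel arm, obscure distant cues or make the familiar arms seem unfamiliar. Tether habituation doesn't address that, and tolerating light during sampling doesn't show that mice can express a preference under it.

Fluorophore controls get the same flicker, which protects against a false positive. But if it pulls them down to 55%, even complete memory loss leaves only a five-point difference, and power falls to about 20%. The groups would look alike because there was little preference left to disrupt. I don't know that this will happen, but nothing stated excludes it, and the rule would end the project anyway.

What if controls perform well and the groups still match? The unstimulated hippocampus might support retrieval alone. Unilateral activation could disturb both sides, but verifying local activation won't establish that. Such a null would count against this unilateral manipulation while leaving the broader question open, which matters when the whole project is at stake.

So the plan cannot yet support that decision. I would make the stimulation bilateral, and first confirm in a small separate control cohort that preference stays near 65% with shielded connections and light during the delay and test. Then I would run the 14 per group, dropping the project only if both groups clearly prefer the novel arm and the confidence interval excludes a loss worth pursuing.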